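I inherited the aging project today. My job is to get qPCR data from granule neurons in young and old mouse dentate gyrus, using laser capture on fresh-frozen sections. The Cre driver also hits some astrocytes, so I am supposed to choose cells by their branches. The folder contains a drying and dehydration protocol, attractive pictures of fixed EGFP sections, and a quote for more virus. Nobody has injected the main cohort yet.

What will I actually see at the capture microscope? Those pictures can't tell me, because fixative held the EGFP in place. In a thawed, air-dried section it will be gone within minutes, probably through broken membranes.

Could careful handling save it? If I needed only somata, I would try that first: embed fresh, barely warm sections onto precooled slides, keep them frozen, then hurry through 70%, 95% and 100% ethanol and xylene. That can retain tdTomato and EGFP, although EGFP spreads more. But I need branches, and their survival under that handling is untested. Nuclear GFP wouldn't show them, and farnesylated GFP doesn't survive the drying workflow.

So the order has to change. I want YFP joined directly to a protein that crosses the membrane several times, and Cre-dependent eNpHR3.0-YFP is easy to get. ChR2-YFP would also serve. I'll make sure no 2A or IRES separates the two halves. Both ages will get the same construct, though I must still consider whether a functional pump could shift our transcripts.

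The support is qualitative, so I'll put a spare mouse through the entire unfixed procedure on our setup. I'm after about 10% labeling, sparse enough to follow single dendrites.

At the bench, I'll cut 10–12 µm sections and give them five minutes in air. Right before capturing, they get 75%, 95% and 100% ethanol, 30 seconds each, and a minute of xylene. I'll identify neurons at about 40× and collect quickly to beat bleaching. Each batch gets lysed within the hour, with 100–300 somata pooled per column. At 2–3 pg each, 200 somata give only about half a nanogram, so I need a low-input amplification kit.

For controls, I'll take unlabeled neighbors separately and hope for roughly tenfold reporter enrichment. Granule cell and astrocyte markers will check identity, with some carryover expected from overlapping somata. Integrity needs its own pool of several thousand cells.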